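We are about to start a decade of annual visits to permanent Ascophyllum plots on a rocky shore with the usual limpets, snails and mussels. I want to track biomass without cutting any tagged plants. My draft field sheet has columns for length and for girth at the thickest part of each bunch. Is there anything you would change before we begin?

Take the girth around all shoots 2–3 cm above the holdfast instead, at constant tape tension. In heavy settlement years, mussels lash the canopy together. Measuring over them looks like growth, while prising shoots apart breaks your tagged plants. Neither effect has been quantified, so record fouling and try cleaning a few untagged plants to see for yourself.

Measure, harvest, clean and weigh about 200 outside plants, then fit ln(mass) = a + b ln(length × basal girth). Accept the weaker fit, because this measurement remains usable every year.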